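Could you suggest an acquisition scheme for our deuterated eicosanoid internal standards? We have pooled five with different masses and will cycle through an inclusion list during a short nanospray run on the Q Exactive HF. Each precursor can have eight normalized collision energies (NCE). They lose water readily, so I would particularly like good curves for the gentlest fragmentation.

Most people would pack settings near NCE 10, but eicosanoid spectra on this instrument frequently stay unchanged until about 18. Do not count on labeling or fragility to exempt yours. Begin with repeated scans at 10, 18 and 20 for every precursor, since that boundary is only a guide. Where change begins after 18, add 22, 24, 27, 32 and 40. Move that cluster upward if 20 still matches, or downward if 10 and 18 disagree. Keep one plateau point as a reference, and fit and quote each curve only above its own edge.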